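You might glance at immune cells drifting outward in a collagen droplet, with equal attractant added inside and out, and call that background movement. But collagen may bind some attractant, leaving a faint gradient in the very control meant to have none. Subtract the drift, and you can discard real directed migration.

Now take a light-activated disinfectant coating. The bare, roughened plastic used as its control removes many bacteria from the water, probably because they stick, whereas coated plastic removes few in darkness. Subtracting the bare result undersells the killing. In both cases, the control produces some of the outcome we want to measure.

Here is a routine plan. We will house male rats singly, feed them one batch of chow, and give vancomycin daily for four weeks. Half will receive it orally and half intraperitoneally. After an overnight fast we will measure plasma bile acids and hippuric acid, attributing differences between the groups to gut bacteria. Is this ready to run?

The injected group is our uniform droplet, or our bare plastic: we assume that it leaves the process of interest alone. Yet repeated intraperitoneal vancomycin lowers secondary bile acids and hippuric acid in rats, resembling oral treatment. Some may reach the intestine through bile, though that is unproven. As in the droplet, we would probably be subtracting a weaker dose of the real thing, and underrating the bacteria.

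So the plan needs changing. Just as each plastic needs its own dark baseline, each route needs its own vehicle group. Sample on days 7, 14 and 28, and measure faecal drug and community composition in injected animals too. Expect hippuric acid to fall by either route. Rising taurine-conjugated primary bile acids point more selectively to gut exposure, but injected vancomycin can lack that rise. If several secondary bile acids keep falling and the injected profile groups with the oral one, do not use it as your systemic baseline.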